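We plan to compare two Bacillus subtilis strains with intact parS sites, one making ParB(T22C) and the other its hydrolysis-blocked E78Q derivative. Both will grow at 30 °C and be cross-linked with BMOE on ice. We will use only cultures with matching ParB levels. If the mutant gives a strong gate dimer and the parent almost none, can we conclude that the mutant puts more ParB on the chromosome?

People will ask about expression differences, but matching the levels deals with those. The real difficulty is that your strains differ in how readily the measured state ends. Anything cleared quickly looks scarce, and anything whose exit is blocked piles up, without any extra being made.

The autophagy marker LC3 is a good example. Cellular recycling both generates and consumes it, so stimulating an already active cell can reduce it, while blocking degradation makes it accumulate.

For you, the marker is the closed gate, and clearance is probably hydrolysis-driven reopening. The parent will understate association and the mutant will overstate it, so you could announce better loading without any having occurred.

With normal hydrolysis, cellular T22C dimer is barely detectable despite bright ParB foci and strong enrichment near parS. Much of that protein is apparently open. E78Q, meanwhile, retains most of its dimer without the strong parS sites, and closed clamps accumulate off DNA. Neither band measures loading.

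Compare the strains by ChIP-seq with anti-ParB serum, ideally with a spike-in, using strains lacking parS for background. E78Q gives lower, broader peaks, so set your windows from the observed profiles and integrate the background-subtracted signal across each whole region.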